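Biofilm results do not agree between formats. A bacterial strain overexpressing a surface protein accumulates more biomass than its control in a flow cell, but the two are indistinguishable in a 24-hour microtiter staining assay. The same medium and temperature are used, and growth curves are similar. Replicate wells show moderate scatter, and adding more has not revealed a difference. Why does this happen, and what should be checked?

Most likely, both results are real. A flow cell rewards attachment and cohesion under shear while supplying fresh nutrients. In a static well, even weakly adherent cells settle, and both strains can reach the same nutrient or oxygen limit by 24 hours. More replicates will not fix that.

I would check these in order:

1. Test whether the endpoint hides an early advantage. Stain at 2, 4, 8 and 24 hours, with a parallel plate given fresh medium.
2. Test for dependence on shear. Compare static and shaken plates at about 100 to 150 rpm, and gentle versus vigorous standardized washes. A difference after harsher washing suggests stronger retention.
3. Confirm surface expression in both formats by antibody staining, since starvation or plasmid loss can reduce it in wells.
4. Match the surfaces. If the flow cell is glass, put glass coverslips in the wells, because adhesion to polystyrene can be quite different.
5. Compare the readouts. Crystal violet stains matrix and dead cells too, and a taller biofilm may simply be looser. Dilute eluates reading above about 2, and compare recovered cell counts.

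If the plates still show nothing, use the flow cell as your main assay, with at least three independent runs. Finishing each with stepwise increases in flow gives you a direct measure of resistance to detachment.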